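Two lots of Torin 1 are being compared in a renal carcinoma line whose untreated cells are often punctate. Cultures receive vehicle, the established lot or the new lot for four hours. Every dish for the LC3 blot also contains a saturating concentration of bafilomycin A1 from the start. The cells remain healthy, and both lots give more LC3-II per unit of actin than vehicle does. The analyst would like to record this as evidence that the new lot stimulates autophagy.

LC3-II changes according to dL/dt = F − kL, where F is formation and k is the lysosomal clearance constant. In high-flux cells with working lysosomes, an mTOR inhibitor can raise k more than F, and an active lot then weakens the band.

Here, however, every dish contains saturating bafilomycin. This holds k near zero, so faster clearance cannot contribute, however busy the cells were beforehand. The equation reduces to dL/dt ≈ F, and integration gives L ≈ L₀ + Ft, with F averaged over the exposure.

All dishes share the starting level L₀ and the time t. Subtracting vehicle from treated therefore leaves t times the difference in formation rates. A stronger band means that more LC3-II was made, and the analyst's reading is right.

Proceed in the usual way. Quantify unsaturated bands against actin, divide each drug value by the bafilomycin-containing vehicle, and accept the new lot if its increase lies within the range from at least three independent runs of the established lot. Confirm mTOR inhibition by loss of phospho-S6 in dishes without blocker. Equal potency would require a dilution series.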